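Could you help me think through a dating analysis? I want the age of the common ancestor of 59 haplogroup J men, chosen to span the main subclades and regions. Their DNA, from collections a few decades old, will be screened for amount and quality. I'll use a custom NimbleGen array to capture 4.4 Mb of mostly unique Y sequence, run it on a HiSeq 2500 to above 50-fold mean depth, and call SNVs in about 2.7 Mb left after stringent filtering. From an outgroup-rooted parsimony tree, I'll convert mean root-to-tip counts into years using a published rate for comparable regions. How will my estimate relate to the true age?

At roughly 0.8 to 1 × 10⁻⁹ substitutions per site per year, 2.7 Mb gains one mutation about every 400 years. If the ancestor lived around 30,000 years ago, each root-to-tip path should carry roughly 75 mutations.

False calls would lengthen the terminal branches and inflate the age, but you would need seven or eight per man to add even 10%. That is unlikely with screened DNA, 50-fold depth and stringently filtered, mostly unique sequence. A real variant on the haploid Y appears in nearly every read, whereas sequencing errors and DNA damage usually affect a few. An occasional surviving error adds only a few centuries to that man's path.

Sampling the main subclades should capture the deepest split, and the outgroup places the root. Mutation counting leaves roughly 5 to 10% statistical uncertainty, since the paths share branches, and the published rate adds perhaps 15%.

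Your estimate should therefore be close to the true age, within roughly 20%, with the chosen mutation rate largely setting its accuracy.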